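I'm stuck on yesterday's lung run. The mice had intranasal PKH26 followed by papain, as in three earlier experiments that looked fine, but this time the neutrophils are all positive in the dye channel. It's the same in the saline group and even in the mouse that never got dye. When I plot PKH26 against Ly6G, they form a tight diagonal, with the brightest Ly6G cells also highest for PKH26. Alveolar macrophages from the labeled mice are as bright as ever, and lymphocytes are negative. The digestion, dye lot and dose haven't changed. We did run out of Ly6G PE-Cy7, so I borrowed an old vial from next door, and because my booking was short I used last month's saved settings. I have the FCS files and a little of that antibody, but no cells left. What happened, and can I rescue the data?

The old PE-Cy7 has almost certainly degraded, emitting PE light into your PKH26 channel that the saved compensation didn't correct. That explains the diagonal in the undyed mouse. The data are probably recoverable.

1. Stain compensation beads with the borrowed vial, matching yesterday's handling and voltages. More PE spillover than last month's control confirms it.
2. Recalculate the matrix and apply it to your files. If the beads don't match well, use the undyed mouse's neutrophils to adjust compensation until the diagonal flattens.
3. If too much spread remains, gate out Ly6G-positive cells and analyze the macrophages, which should be unaffected. Weak dye uptake by neutrophils would remain unmeasurable.

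Next time, use fresh single-stain controls and new antibody, ideally on a fluorochrome without PE.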